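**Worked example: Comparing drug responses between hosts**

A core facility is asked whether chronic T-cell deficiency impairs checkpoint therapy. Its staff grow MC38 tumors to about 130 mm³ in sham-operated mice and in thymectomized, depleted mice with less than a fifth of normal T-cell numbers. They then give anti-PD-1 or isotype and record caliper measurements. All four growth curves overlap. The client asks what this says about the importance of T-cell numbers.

Because the controls gained nothing, there was no benefit for lymphopenia to remove. Simply treating at first palpation invites the opposite problem, since very small MC38 tumors can respond even in depleted animals.

Map the response to antibody alone in both hosts across several starting sizes, including 100–200 mm³. Tumors that large do respond in some laboratories, so one failure does not establish a need for combination treatment.

If no size separates the hosts, randomize mice bearing 100–150 mm³ thigh tumors on day 0. Give all four groups local irradiation (12 Gy) and a single cisplatin injection (4 mg/kg) that day, then anti-PD-1 or isotype (10 mg/kg) on days 2, 5 and 8. All drugs are given intraperitoneally. Shams may now benefit while severely depleted mice do not, probably because exploiting released antigen requires substantial T-cell expansion. Assess this through the host × treatment × time interaction in a mixed model of log volume.

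The pattern is not widely confirmed. Check first that chemoradiotherapy only delays sham tumors and that anti-PD-1 clearly adds to the delay.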